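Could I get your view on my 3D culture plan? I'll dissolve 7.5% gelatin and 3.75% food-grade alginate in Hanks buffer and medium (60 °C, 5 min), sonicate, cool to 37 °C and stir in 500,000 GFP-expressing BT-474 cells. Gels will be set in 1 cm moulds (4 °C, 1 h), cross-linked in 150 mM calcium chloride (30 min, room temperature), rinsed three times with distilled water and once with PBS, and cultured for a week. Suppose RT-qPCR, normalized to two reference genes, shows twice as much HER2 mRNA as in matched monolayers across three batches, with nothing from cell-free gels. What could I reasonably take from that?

If the twofold increase proved misleading, the cause would have to be something that repeats in every batch and is invisible in cell-free gels. One candidate is preparation, since only the embedded cells experience cold, concentrated calcium and distilled water. Water can lyse exposed cells, but these sit in a centimetre-wide gel just loaded with calcium chloride. Salt diffuses roughly a few tenths of a millimetre in a minute, so brief rinses should mainly affect the surface. Acute stress transcription should also fade over a week. Selective survival would have to strongly favour cells with twice the HER2 expression in an already amplified line, which is unlikely. Rinsing in saline would be gentler, but the water is an improbable explanation for the result.

A second candidate is alginate carried into the RNA, where it could inhibit reverse transcription or PCR. A negative blank excludes contaminating template but cannot reveal inhibition. However, inhibition shared by all three transcripts cancels on normalization. A false doubling would require both references to be delayed by about one cycle more than HER2 in all three batches. Likewise, a biological shift in the references would require their combined level to halve. Neither is the likeliest reading if the references agree and give similar Cq values at equal RNA input, and a dilution series would resolve any sign of inhibition.

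The reasonable conclusion is that BT-474 cells cultured for a week in this gelatin–alginate system contain about twice as much HER2 mRNA, relative to the reference genes, as matched monolayers. This is an effect of the culture system as a whole, including its matrix, preparation, cell contacts and diffusion gradients. Attributing it to geometry alone, or extending it to HER2 protein, signalling or drug sensitivity, would require further measurements.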